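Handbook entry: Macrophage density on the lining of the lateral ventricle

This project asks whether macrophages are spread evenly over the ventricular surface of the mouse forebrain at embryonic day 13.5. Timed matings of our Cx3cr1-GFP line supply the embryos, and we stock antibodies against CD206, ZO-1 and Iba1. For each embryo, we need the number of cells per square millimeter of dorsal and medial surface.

Use thick slices and cover each with agarose before staining. These macrophages have no surrounding tissue to hold them. On slide-mounted cryosections they detach and pile up on the glass, lowering the count and appearing to float. Bare floating slices lose them in patches, which no single correction factor can repair.

1. Fix the brain and embed it in agarose with the ventricles unopened, so the surface stays enclosed.
2. Cut vibratome slices about 500 µm thick, leaving room to image away from the cuts.
3. **Embed each slice again by gently dropping agarose onto it.** This step matters most, because cutting exposes the lumen. Minimize transfers and rinses beforehand, as even gentle handling may dislodge cells.
4. Apply a coverslip to flatten the gel, let it set, and remove the coverslip.
5. Stain within the gel, using CD206 for macrophages and ZO-1 for the surface. Add Iba1 for embryos without a reporter.
6. Collect confocal stacks away from the cut faces. Plot signal against depth and use only evenly labeled depths, since poor penetration mimics low density.
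7. Divide attached cells by surface area. Record unattached luminal cells separately, and express cells within the wall per volume.
8. Look for bare patches, clumps and cells on the glass, which suggest displacement.

Settle conditions in a pilot, starting with 4% paraformaldehyde, 2–3% low-melting agarose near 37°C, and antibody incubations of one to three days. Match stages closely, because surface density is much higher at day 12.5.

Expect density and position close to those in life, although the evidence is thin. Check by imaging reporter slices before and after staining, or by two-photon imaging of superficial regions in vivo. Deeper regions, other ages, Iba1-based counts and treatments affecting adhesion need their own validation.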